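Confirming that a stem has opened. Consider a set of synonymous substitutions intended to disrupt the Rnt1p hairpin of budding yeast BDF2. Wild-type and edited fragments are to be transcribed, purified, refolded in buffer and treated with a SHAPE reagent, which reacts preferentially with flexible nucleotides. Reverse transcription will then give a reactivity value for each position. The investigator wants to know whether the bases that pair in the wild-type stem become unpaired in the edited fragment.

The two profiles can be compared in the ordinary way. Fold both RNAs under identical conditions, and process an untreated sample of each to measure background. Subtract that background, normalise the profiles, and examine both arms of the stem across replicates. Positions that are protected in the wild type and reactive in the mutant indicate lost pairing.

A synonymous allele calls for more caution when it is judged by what it does in living cells. In BDF2, such a hairpin edit leaves no detectable cleavage product but creates a 3′ splice site that yeast uses. It rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion does, which is why the deletion is the allele to use for that growth test.

Here, however, the measured property is the fold of a purified fragment. The RNA never meets a spliceosome, so cellular processing cannot influence its reactivity, and neither a deletion allele nor a search for splice junctions is needed. If both arms gain reactivity, conclude that the substitutions open the stem under these folding conditions.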